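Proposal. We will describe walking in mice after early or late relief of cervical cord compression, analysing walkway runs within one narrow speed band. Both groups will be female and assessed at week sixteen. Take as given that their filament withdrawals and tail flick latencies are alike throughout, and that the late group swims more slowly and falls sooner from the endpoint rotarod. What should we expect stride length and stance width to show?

Review. Stride length varies with walking speed, but the narrow band takes care of that.

An intervention that could affect sensation, judged by a score that responds to discomfort, initially gave me pause. A side trait distorts a comparison when one group has more of it. In compression models, the more sensitive mice probably guard their paws, which can make them appear more impaired even when their motor capacity is greater.

Under the stated conditions, neither group is more sensitive to touch or heat, and two performance tests already place the late group lower. These are the circumstances in which gait remains a reasonable motor measure.

I would expect shorter strides and a wider stance after late decompression. Run the walkway analysis as proposed, and interpret that pattern as a greater motor deficit.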